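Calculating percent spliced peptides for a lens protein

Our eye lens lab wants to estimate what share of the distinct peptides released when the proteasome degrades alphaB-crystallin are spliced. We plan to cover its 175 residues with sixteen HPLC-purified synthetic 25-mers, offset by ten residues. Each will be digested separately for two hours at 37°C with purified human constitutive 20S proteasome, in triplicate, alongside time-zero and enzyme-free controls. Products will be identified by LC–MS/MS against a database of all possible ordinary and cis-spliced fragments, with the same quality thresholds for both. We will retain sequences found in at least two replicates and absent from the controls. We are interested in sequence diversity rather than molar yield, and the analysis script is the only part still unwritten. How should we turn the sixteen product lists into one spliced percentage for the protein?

Neighboring substrates share fifteen residues, so the same product can appear in more than one list. Short ordinary fragments are especially likely to recur, whereas a spliced product needs both of its pieces in each substrate. Summing counts or averaging sixteen percentages would therefore probably understate splicing. For sequence diversity, you want each sequence counted once.

The harder problem is what gets called spliced. An HPLC-purified 25-mer usually still contains traces of chains missing a residue or two from synthesis. If the proteasome simply cuts one of these, a fragment spanning the deletion looks exactly like a cis-spliced product. Your controls remove short contaminants already present and products of spontaneous breakdown, but this fragment appears only after digestion, so it passes. It also repeats across replicates made from the same stock, and it meets your score threshold because the sequence is real. Since a trace product counts as much as an abundant one, small impurities could inflate the result considerably.

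The evidence for this would be the longer, faulty precursor in your time-zero runs, which exact sequence subtraction would never connect to its fragments. Synthetic ends cause a separate problem, because a product retaining one has a boundary that the proteasome never made and that the intact protein would not have supplied.

I would pool the sequences passing your replicate and control filters into one nonredundant set, treating leucine and isoleucine as identical and calling anything that matches a contiguous stretch of alphaB-crystallin ordinary. Apply two filters before merging. First, search the time-zero data for faulty precursors and remove spliced candidates they could explain, along with those whose junction merely skips one residue, since their precursors may escape detection. Second, remove products of either class that retain an artificial substrate end, keeping the sequence if another substrate yields it internally. Then divide the distinct spliced sequences by all distinct sequences and multiply by 100.

I am confident about that counting rule, but less sure how much the filters will remove, and they will cost you some true splicing. Report the figure as the spliced share of detectable products from peptides tiling alphaB-crystallin, since 25-mers cannot reproduce its folding or splicing between distant segments.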